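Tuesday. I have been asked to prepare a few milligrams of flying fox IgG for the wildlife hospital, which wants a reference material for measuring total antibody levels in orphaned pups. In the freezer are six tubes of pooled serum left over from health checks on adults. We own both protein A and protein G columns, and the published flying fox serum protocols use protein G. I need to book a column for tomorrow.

Is there any reason to distrust those protocols here? They can mislead when someone applies them to a recombinant antibody. Serum may hold several subclasses with different resin preferences, and a single cloned one need not follow the pool. Recombinant black flying fox IgG1, for instance, can be purified on protein A too.

But my tubes contain pooled serum, and the hospital wants total IgG. That is the same material and the same aim as in the protocols, so their choice applies directly. Protein G is the better-supported resin, and I have no single Fc sequence to examine.

I will book the protein G column, clarify the serum, dilute it in neutral binding buffer and load below capacity. After washing to baseline, I will elute at pH 2.7 into tubes containing neutralising buffer, then exchange into PBS. I will hold on to the flow-through as usual, look for bands near 50 and 25 kDa on a reducing gel, and measure the concentration before making aliquots.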